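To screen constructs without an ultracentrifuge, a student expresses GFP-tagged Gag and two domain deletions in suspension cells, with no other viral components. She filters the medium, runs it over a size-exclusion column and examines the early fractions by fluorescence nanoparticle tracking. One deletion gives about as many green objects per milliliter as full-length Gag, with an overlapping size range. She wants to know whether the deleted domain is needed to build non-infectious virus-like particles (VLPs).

**1. Do the counts show that the deletion makes VLPs?**

No. The column separates by size, and the tracker counts diffusing fluorescent objects. A vesicle carrying aggregated Gag could satisfy both, just as it could sediment through sucrose and give a strong gel band. Protease protection and myristoylation dependence would not identify the objects, because such vesicles could show both properties. She needs electron microscopy to learn whether any shells exist.

**2. How should she run the experiment?**

She should transfect full-length Gag-GFP, empty vector and both deletions in parallel in the same suspension cells. Untagged Gag is a useful extra control because GFP can alter particle shape. She should measure Gag in the column fractions and lysates with one detection method, then calculate:

Relative release = 100 × (mutant fractions/lysate) / (full-length fractions/lysate).

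This describes Gag release only. The decisive step is to fix producer cells at harvest, around 48 hours, for thin-section electron microscopy, including the deletion with normal counts. She should survey the plasma membrane, cytoplasm and extracellular space in independent transfections. Untagged Gag should give dense spheres roughly 100 nm wide.

**3. How should she interpret what she finds?**

Good release with round buds and free shells supports VLP formation. Good release with only broad, dense membrane patches suggests failed assembly. Poor release suggests a scission defect if particles are tethered, or a targeting defect if they lie inside cells. Expression with neither release nor structures suggests an early assembly block.

When counts and images conflict, she should image the concentrated fractions, since sections can miss scarce or irregular particles. Finding only aberrant structures means that the domain is needed for recognizable VLPs in this system, although misfolding could be the reason. Evidence for misleading release is sparse and comes from pelleting, so she must check each construct rather than assume either outcome.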